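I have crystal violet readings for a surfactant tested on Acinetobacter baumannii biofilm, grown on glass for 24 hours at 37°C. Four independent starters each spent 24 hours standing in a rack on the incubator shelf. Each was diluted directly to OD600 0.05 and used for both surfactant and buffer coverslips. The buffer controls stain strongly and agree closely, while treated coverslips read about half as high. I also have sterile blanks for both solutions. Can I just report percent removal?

Yes, the ordinary calculation suits these data. Starter history causes trouble when a shaken culture leaves too little biofilm to measure removal, or when the groups being compared come from starters grown differently. Dilution to a common OD repairs neither problem. Your starters stood still, however, and each supplied both groups, so there is nothing to regrow or correct.

1. Subtract the matching sterile blank from every reading.
2. Average any replicate coverslips within each starter, keeping surfactant and buffer separate.
3. For each starter, calculate percent removal as 100 × (1 − corrected surfactant signal / corrected buffer signal).
4. Show all four percentages with their mean and a 95% confidence interval. With four independent cultures, that interval is the mean plus or minus 3.18 standard errors.

Describe the outcome as a loss of stained biomass from 24-hour biofilm on glass. Crystal violet cannot tell you whether the remaining cells are alive. Include the starter conditions in your methods as usual, and go ahead with the report.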